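An unmarked sheet of host cells after a week suggests that atovaquone has killed every Toxoplasma parasite. Yet some DNA repair mutants survive, growing so slowly that their cleared patches become countable only around day twelve.

Slices of aged rat brain can likewise seem poor at weakening their synapses four hours after cutting. By six hours they nearly match adult slices, for reasons that may involve calcium. Both tests close before the slow performer has finished.

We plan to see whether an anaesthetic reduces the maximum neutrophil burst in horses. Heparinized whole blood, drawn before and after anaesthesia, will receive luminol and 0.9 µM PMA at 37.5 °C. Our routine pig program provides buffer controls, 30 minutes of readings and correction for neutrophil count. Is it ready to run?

This plan also inherits its finishing time from other subjects, and anything slower will be scored as feebler. The pig program corresponds to the one-week deadline or the four-hour test, and horse blood to the laggard. Maxima will be underestimated, and an anaesthetic that merely delayed the burst would appear to suppress it.

Under these conditions horse blood peaks at about 50–60 minutes, against 10–15 reported for pigs. The reason is unknown. Amend the program first.

1. Read every 5 minutes for at least 90 minutes.
2. Pilot a few horses, including samples taken after anaesthesia.
3. Extend the run if any maximum lies among the last readings.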